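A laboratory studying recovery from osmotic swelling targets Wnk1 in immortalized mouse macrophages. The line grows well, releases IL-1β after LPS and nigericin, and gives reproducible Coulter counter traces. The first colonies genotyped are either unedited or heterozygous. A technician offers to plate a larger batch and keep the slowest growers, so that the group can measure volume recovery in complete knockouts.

**1. Is the technician's proposal likely to work?**

It is unlikely to, because the IL-1β response shows that the NLRP3 inflammasome is functional. WNK1 detects falling chloride and activates cotransporters that replenish chloride and potassium. Without it, ion depletion encourages NLRP3 activation, and nulls probably die by pyroptosis. Extra plates and patience with small colonies do not relieve this selection. The heterozygotes cannot stand in for nulls, because their remaining allele still holds NLRP3 in check.

**2. How should the group obtain its knockouts?**

The decisive change is to use a parent missing ASC, NLRP3 or caspase-1, since measuring volume does not require these proteins. The group should transduce that line with lentiviral Cas9-GFP and exon 1 guides, collect green cells and raise 30–40 single clones. Around 20% may be null. For frequency p and n clones, the chance of at least one is 1 − (1 − p)^n, which exceeds 99% at p = 0.2 and n = 30. Support for that frequency is slim, so the first screen should be used to correct it.

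Candidates need sequencing and an immunoblot using a gradient gel and overnight cold transfer. Control clones must share the deficient parent. During sizing, propidium iodide or LDH measurements help distinguish dying cells from cells that fail to regulate volume.

**3. What changes if the group later asks how swelling affects IL-1β secretion?**

The inflammasome must then stay intact, so deletion should come after expansion, with no subsequent cloning. The group should grow immortalized floxed Wnk1 CreERT2 macrophages, apply 4-hydroxytamoxifen for 48 hours at a dose established by immunoblot, and test them promptly beside treated controls. Primary cells from homozygous floxed LysM-Cre mice would also serve.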